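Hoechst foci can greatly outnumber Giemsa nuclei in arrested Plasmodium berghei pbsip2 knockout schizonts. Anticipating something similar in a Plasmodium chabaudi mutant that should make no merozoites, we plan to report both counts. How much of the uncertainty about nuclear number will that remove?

A hasty result would treat either count as the true nuclear number, N. Assume each focus is one chromosome set. Then foci F = N + S, where S counts extra sets sharing nuclei. Assuming Giemsa errs only by merging, its count is G = N − M, where M counts nuclei missed. Thus F − G = S + M, ignoring preparation and imaging differences.

Reporting both exposes this sum but cannot split it. Sharing is the likely explanation in P. berghei, and P. chabaudi needs checking. Report both counts, and image envelopes before declaring the final division failed or complete.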